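Five to seven letters of RNA can be enough to discourage a cell from splicing at a nearby site. Such motifs can lurk in the filler sequences that researchers use as neutral controls. Measured against filler that already suppresses splicing, a real suppressor appears to do nothing.

Materials scientists can be caught out too. During prolonged wet contact, uncoated steel sharply cuts the recoverable amount of certain viruses, so an antiviral coating has little left to improve on. Both yardsticks are secretly doing the job of the thing being measured.

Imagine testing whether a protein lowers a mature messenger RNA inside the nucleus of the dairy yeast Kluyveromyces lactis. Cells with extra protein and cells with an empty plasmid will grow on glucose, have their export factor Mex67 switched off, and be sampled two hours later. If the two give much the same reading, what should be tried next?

The empty-plasmid cells stand where the filler and the steel stood. Their export has been stopped too, and if that alone removes the message, an effective protein could be written off. But whereas filler can be replaced, the blockade is essential to this question.

In baker's yeast, a nuclear RNA-degrading machine called the exosome can destroy stranded messages, hiding further repression. Laboratories don't all find this, and in another species it is just a possibility. Check by measuring the control before and after export stops. If the message dwindles, combine the block with removal of the exosome enzyme Rrp6, which should restore it if that enzyme is responsible. Then sample a time course, and retest the protein once older messages have mostly cleared, while the control still has plenty of mature RNA to lose.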